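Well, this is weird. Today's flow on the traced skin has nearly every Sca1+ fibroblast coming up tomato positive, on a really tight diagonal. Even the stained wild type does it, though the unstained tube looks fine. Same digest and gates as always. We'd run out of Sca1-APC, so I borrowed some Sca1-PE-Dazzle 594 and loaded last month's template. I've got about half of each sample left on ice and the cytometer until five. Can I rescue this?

Yes, very likely. PE-Dazzle is spilling into the tomato detector, and the old compensation doesn't correct it. Your stained wild type gives it away, since it has no tomato.

- Run unstained wild type, Dazzle alone on beads or wild-type cells, and unstained traced cells for tomato, plus your other single stains. Keep today's voltages and recalculate compensation, which you can also apply to today's files if they're on scale.
- Check that the stained wild type now looks tomato negative, and set your gate on it.
- If separation stays poor and the leftovers are unstained, borrow Sca1 in a distant free channel, such as BV421, and stain for 20 minutes on ice.

Record the controls first, since you can compensate after five.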